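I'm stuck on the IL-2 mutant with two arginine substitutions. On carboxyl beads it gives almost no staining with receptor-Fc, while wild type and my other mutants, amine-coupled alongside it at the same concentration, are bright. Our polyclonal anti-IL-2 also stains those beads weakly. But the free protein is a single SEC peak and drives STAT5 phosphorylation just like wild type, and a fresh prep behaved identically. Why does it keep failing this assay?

Most likely there is very little of this mutant on the beads. The weak polyclonal staining is the best clue, because two substitutions should leave most of its epitopes intact. With normal SEC and STAT5 activity from two preps, the trouble points to the coupling step.

If the arginines replaced lysines, you may have removed the most reactive attachment sites, since arginine doesn't couple to NHS esters. The remaining lysines could also tether it with the receptor-binding face obscured. If they replaced other residues, it can still couple very differently from wild type despite having the same lysines. The mechanism is uncertain, but the added positive charge may change the reactivity of nearby lysines, make it lie against the carboxyl surface in an unfavorable orientation, or make it less soluble in the coupling buffer.

To narrow this down, couple mutant and wild type side by side and run the input and leftover supernatant on a gel, including a tube without beads. Avoid relying on A280, because released NHS interferes. Mutant remaining in the supernatant means poor coupling. You can try more protein and a small pH series from about 5 to 7.5, but loading may stay low, and what does attach may still face the wrong way. Loss from the bead-free tube after spinning means precipitation or sticking, so change the buffer. Normal depletion with weak staining suggests that it is masked on the surface, or adsorbs and then washes off.

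The most dependable fix is to stop relying on its lysines. Capture all the variants, including wild type, through the same terminal tag, ideally a biotinylated AviTag on streptavidin beads, or use an antibody against a tag they already have. Then normalize receptor-Fc staining to a measure of loading. Without a tag, immobilize the receptor-Fc and measure soluble IL-2 binding by SPR or BLI, or let the free mutant compete with wild type beads for receptor-Fc.

If receptor staining stays low once loading is matched through the same tag, consider which chain you are testing. A mutant can lose CD25 binding and still signal normally through the beta and gamma chains, especially at saturating doses or on CD25-negative cells. Until then, I wouldn't score it as a binding mutant.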